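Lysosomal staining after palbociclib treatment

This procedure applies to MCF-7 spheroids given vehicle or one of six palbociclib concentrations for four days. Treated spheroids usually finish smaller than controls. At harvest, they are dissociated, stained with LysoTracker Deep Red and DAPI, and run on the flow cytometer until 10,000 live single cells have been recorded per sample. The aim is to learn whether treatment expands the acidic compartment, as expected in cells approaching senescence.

Read a brighter signal in the ordinary way, as evidence of more acidic organelle content per cell. A different reading is needed when Deep Red is summed over an intact spheroid. That total follows the amount of living tissue and falls with dose, because lost growth outweighs any slight brightening. Here the cytometer measures live cells individually, so the amount of tissue does not enter the result.

1. Dissociate all samples with the same reagent and timing, because uneven handling can damage cells and alter dye retention.
2. Resuspend at equal cell densities and stain with one dye concentration for a fixed time at 37 °C. This gives all cells comparable access to the probe.
3. Keep an aliquot without LysoTracker at every dose, since arrested cells can become more autofluorescent.
4. Include a sample pretreated with bafilomycin A1. Its signal should collapse, confirming that staining depends on acidity.
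5. Add DAPI and acquire promptly at fixed detector settings. Gate out debris, doublets and DAPI-positive events, which would distort the distribution.
6. Subtract the matching unstained median from each stained median, then divide by the corrected vehicle value. A ratio reproducibly above one means that a typical living cell holds more dye.
7. Plot that ratio against dose using independent cultures. Accept a rising curve if you obtain one, and apply no correction for spheroid size, because the values are already per cell.
8. Report forward scatter alongside it, because cell enlargement can contribute to the increase.
9. Before calling the cells senescent, check senescence-associated β-galactosidase and failure to resume division after washout. Lysosomal expansion supports that conclusion but also accompanies other stresses, and four days may be too short for stable senescence.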